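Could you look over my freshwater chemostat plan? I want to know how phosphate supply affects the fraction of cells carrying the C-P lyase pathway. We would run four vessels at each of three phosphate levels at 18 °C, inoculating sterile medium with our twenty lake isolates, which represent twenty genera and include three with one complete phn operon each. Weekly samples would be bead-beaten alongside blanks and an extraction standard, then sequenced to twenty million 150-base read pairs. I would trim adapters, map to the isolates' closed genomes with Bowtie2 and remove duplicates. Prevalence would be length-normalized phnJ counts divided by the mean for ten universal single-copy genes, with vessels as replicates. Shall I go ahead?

Your ratio should estimate the fraction you want. Each carrier has one operon, every genome in the vessels is known, and isolates from different genera should differ enough for Bowtie2 to place nearly all phnJ and marker reads correctly. Depth is ample too. Assuming genomes of about 4 Mb, six gigabases gives roughly 1,500-fold combined coverage, so carriers at 1% would still contribute about 15-fold. Duplicate removal can discard real fragments from a dominant isolate, but with both ends of a pair required to match, that loss should be slight.

Bead-beating shears DNA and opens some cells more readily than others. Shearing matters little for short reads, while unequal lysis could shift the absolute fraction but is unlikely to create a trend among identically processed samples. Genes near the replication origin are also overrepresented in growing cells. At steady state, however, a shared dilution rate holds the persisting suspended populations to the same growth rate, so I would expect little difference in this bias between treatments.

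The phosphate salt brings a counter-ion and some buffering with it. That could confound a comparison at millimolar concentrations, but should be negligible at the micromolar levels relevant to lakes. Phosphate also represses phn expression, which would matter for transcripts but does not alter the gene's copy number in a genome. Finally, your three carriers bring all their other traits into the competition, so a rise in their share would not establish that C-P lyase caused it. Your question is about how many cells carry the pathway, and four independent vessels per level address that directly for this community.

Yes, go ahead as planned.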